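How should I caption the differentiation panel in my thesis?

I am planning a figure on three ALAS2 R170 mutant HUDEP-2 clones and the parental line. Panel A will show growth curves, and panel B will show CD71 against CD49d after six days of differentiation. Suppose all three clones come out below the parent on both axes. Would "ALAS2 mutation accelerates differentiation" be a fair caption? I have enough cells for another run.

That caption would claim more than the plots can show. In these heme-deficient mutants, both markers are lower than in wild type at day 6, yet stained slides contain a smaller fraction of mature erythroblasts. Having two markers agree does not help, since a single disturbance can shift them together.

Use your spare cells for a panel C. Split each day-6 harvest between the cytometer and May-Grünwald-Giemsa slides, count the stages, and plot their percentages for every clone and the parent. Hemoglobin affects cytoplasmic color, so it is prudent to score mainly on nuclear condensation.

An examiner may ask why the panels disagree. You can say that the iron these mutants accumulate in supplemented medium possibly depresses both markers regardless of stage, or that poor hemoglobin content may make cells look younger. Offer both as possibilities. Your figure needs the same panels whichever is true.

If the plots come out as you suppose, caption B "Surface CD71 and CD49d are lower in mutant clones," caption C "Stage distribution by morphology," and print them side by side.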